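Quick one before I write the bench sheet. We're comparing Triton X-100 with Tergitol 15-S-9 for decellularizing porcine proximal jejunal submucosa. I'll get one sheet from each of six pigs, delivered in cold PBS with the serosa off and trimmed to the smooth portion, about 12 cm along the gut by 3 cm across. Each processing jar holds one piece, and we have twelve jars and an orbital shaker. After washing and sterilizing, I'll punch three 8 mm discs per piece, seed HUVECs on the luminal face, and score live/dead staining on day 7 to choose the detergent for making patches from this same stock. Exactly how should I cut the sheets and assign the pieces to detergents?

The largest nuisance here is likely to be the pig. Thickness, fat content and handling after slaughter can all affect detergent penetration, so giving three whole sheets to each detergent would bury the comparison in donor variation. Twelve jars allow every pig to supply both treatments, with each piece processed separately.

The direction of the cut deserves a moment. Splitting lengthwise would match the halves for position along the gut, but the centres of two crosswise halves are only 6 cm apart in an organ many metres long, so there is little gradient to cancel. Around the circumference, vessel entry and lymphoid tissue differ between the mesenteric and antimesenteric sides. Trimming to the smooth portion should remove obvious patches, and a crosswise cut gives both halves the same circumferential band anyway. It also leaves ample room for three 8 mm discs, whereas 15 mm strips would leave only 3.5 mm on either side.

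Any residual proximal to distal difference is handled by balanced allocation, and twelve matching jars running together on one shaker need no elaborate positioning. Losing track of the luminal face is a more credible risk, because the surfaces can support cells differently and are hard to distinguish after tumbling. The three discs share a pig and a jar, so they improve precision without adding independent replicates. Since the patches will come from this same stock, sampling other gut regions adds nothing.

Cut each sheet crosswise into two 6 by 3 cm pieces, one per jar. Randomly choose three pigs to have the proximal half in Triton and the distal in Tergitol, and reverse this for the other three. Notch each piece asymmetrically to identify the luminal face. Average each piece's three discs and compare detergents as six pairs. I am confident in this layout.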